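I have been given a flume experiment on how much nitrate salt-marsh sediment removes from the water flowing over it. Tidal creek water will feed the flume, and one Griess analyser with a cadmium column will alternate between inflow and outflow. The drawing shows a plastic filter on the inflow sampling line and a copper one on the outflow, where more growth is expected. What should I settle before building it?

I should make both sampling lines plastic, each with a 0.45 µm polyethersulfone filter. Copper filters cut the signal from estuarine water by anything from a fifth to most of it. That is known in the field from one estuarine system, and if it carries over to my creek, I would credit the sediment with removing nitrate that is still there. Matching the lines with clean standards would not protect me, since those can read properly through copper.

I can try changing the outflow filter often to cope with growth.

If any copper has to remain, even a guard, I will run fresh outflow water from both high and low tide through plastic, copper and plastic, three times each, with the real waiting time between samples. If the first plastic value misses an independent copper-free measurement, the analyser needs servicing. If copper falls short beyond replicate scatter, it comes out and I recheck recovery. If all agree, it stays on probation, checked against independent samples taken away from the intake.

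I will redraw the outflow line in plastic today.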